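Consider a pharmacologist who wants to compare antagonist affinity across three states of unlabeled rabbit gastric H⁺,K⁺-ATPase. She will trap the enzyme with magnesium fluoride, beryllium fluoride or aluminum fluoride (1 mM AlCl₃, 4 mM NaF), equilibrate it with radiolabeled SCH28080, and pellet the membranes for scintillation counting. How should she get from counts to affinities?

Pellet counts comprise specifically bound ligand plus background. Subtracting counts obtained with excess unlabeled antagonist, then correcting for counting efficiency and specific activity, gives bound ligand B. At free concentration L, mass action gives Kd = (Bmax − B)L/B, which rearranges to B = Bmax × L/(Kd + L).

Had the signal been FITC emission, aluminum fluoride would introduce a large decrease, thought to be artifactual. No term here depends on a dye, so the derivation holds for every condition. She should fit all three curves, aluminum included, and compare the Kd values of the antagonist complexes.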